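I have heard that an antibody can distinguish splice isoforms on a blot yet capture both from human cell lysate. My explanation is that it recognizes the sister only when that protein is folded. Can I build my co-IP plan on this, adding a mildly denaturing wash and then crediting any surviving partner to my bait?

A partner band sums background, bait-dependent recovery and bait-independent capture. IgG estimates only background. The third term is real for one PKM2 antibody in HeLa lysate, so check yours.

Your wash argument sets that term to zero by assuming folding is responsible. It might be, but so might weak binding revealed by enrichment.

Deleting the bait removes the second term under either explanation, so any excess over IgG then reveals the third. Therefore run wild-type and knockout pulldowns, probe for sister and partner, and credit the bait only when the partner leaves the knockout eluate but remains in its input.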